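Because glutaraldehyde barely reacts with double-stranded DNA, one might hastily conclude that a detergent gel will separate DNA from fixed p53 protein. In fact, short labelled duplexes stay with the protein on cold gels, for reasons still unsettled. A treatment's apparent severity is a poor guide to what remains detectable.

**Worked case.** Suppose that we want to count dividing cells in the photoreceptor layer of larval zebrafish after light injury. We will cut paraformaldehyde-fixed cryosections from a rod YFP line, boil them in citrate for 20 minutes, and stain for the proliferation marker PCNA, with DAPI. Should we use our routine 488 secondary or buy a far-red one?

The routine choice counts on harsh handling to clear an existing label, yet labels often endure. Boiling corresponds to the detergent, and YFP to the retained DNA. That DNA is useful, whereas retained YFP would let ordinary rods be counted as dividing cells.

Choose far-red. Citrate boiling can extinguish GFP yet spare rod YFP, which may then supply all the green in a rod. The cause is unknown and reports conflict, so image your own unstained sections before and after retrieval, at the counting exposure, against a treated non-transgenic sibling. Include a no-primary slide from the reporter line, and return to 488 only if the reporter has dropped to background.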